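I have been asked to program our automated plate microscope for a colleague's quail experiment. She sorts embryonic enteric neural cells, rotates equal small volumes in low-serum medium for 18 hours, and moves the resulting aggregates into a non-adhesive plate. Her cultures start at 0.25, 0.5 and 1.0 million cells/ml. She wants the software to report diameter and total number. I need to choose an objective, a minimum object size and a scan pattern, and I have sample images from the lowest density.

My sample images are a poor basis for the size cutoff. It would be safe if extra collisions made aggregates bigger, or if self-limiting growth fixed their size. With these cells, though, I should expect similar diameters up to about 0.5 million cells/ml, then smaller and far more numerous aggregates. The software could discard much of her densest sample as debris.

Neurons move inward, leaving a poorly adhesive coat of crest cells. Perhaps crowding starts many clusters that use up the free cells and then cannot merge. That explanation is untested, and the trend comes from one laboratory, so I need a pilot at both extremes.

First, I will ask her to count cells after recovery from sorting and to match harvest time, rotation speed and sorted fraction, since each affects size.

Next, I will set the optics and cutoff on the densest pilot, starting at 20× phase contrast. I will fix the inclusion rules then, keeping separate tallies of tiny or loose clusters.

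To anticipate crowding, I can conserve cells, because they barely divide. With equal volumes and packing, the count ratio is the density ratio, times the ratio of fractions incorporated, times mean(d³) in the sparse culture over mean(d³) in the dense one. If diameters fell by a fifth with incorporation unchanged, four times the input would give about eight times the objects.

For sizing, we will let aggregates settle for five minutes, transfer the bottom 20 µl and swirl to centre them. Dividing 50 by the sparsest pilot's count per field gives my minimum number of fields. For totals, I must tile entire samples, because centred fields are unrepresentative.

Finally, we will repeat with independent preparations. If diameter drops but number fails to outpace input, I will look for dead or unincorporated cells.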